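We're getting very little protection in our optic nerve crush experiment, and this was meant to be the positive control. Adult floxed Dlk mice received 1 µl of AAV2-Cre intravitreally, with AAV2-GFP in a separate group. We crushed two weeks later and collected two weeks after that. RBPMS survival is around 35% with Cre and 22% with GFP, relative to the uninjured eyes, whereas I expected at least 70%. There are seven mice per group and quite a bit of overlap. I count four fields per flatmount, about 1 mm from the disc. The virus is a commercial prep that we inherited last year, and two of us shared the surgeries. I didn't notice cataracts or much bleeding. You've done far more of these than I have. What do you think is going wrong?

My best bet is that too few ganglion cells lost Dlk. If deleted cells survive at 75% and the rest at 22%, your result implies recombination in only about a quarter. I'd consider these causes, in order:

- The virus may be weak after storage or repeated thawing. Get fresh AAV2-Cre with a CAG or hSyn promoter, at 10^12 to 10^13 vg/ml, and keep single-use aliquots at -80°C.
- Injections may be refluxing. Use a fine glass pipette, release a little vitreous first, inject slowly and wait 30 to 60 seconds before withdrawing.
- Two weeks may leave residual DLK protein, so allow three to four before crushing.

First, split your results by surgeon and inspect the GFP retinas. Patchy GFP suggests poor delivery, although good GFP doesn't vouch for the Cre prep.

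Then inject three floxed mice per prep, old and fresh, and stain for phospho-c-Jun and RBPMS three days after crush, alongside a GFP control. Deletion should remove strong phospho-c-Jun from most ganglion cells. If both preps fail despite widespread Cre staining, re-genotype the line.

For the repeat, have one blinded surgeon do the crushes, and count twelve fields across three eccentricities, since transduction is uneven. If delivery stays unreliable, use a tamoxifen-inducible Cre line.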